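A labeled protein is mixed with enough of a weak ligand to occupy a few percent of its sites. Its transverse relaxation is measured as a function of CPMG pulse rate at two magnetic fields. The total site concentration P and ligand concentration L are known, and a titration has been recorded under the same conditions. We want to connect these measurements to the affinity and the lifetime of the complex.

Dispersion arises because spins dephase during visits to the bound state, and rapid pulsing refocuses them. If bound conformations also interconvert quickly, each visit causes additional relaxation that pulsing cannot remove, so the dispersion shrinks. An equal-R2 model reads this as a smaller bound population, and can overestimate Kd tenfold despite correct |Δω|. The population must therefore come from elsewhere, especially when peaks stay weak near saturation. With the titration Kd, mass action gives pB = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd. Fix this value and float both states' R2 in the Bloch-McConnell equations. The lifetime is then 1/[(1 − pB)kex].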